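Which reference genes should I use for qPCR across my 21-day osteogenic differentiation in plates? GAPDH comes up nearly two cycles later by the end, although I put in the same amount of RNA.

I'd start with RPLP0, TBP and YWHAZ, and normalise to the geometric mean of the best two or three. Two cycles is roughly fourfold, so using GAPDH could badly inflate your late osteogenic markers. Avoid ACTB too, as it often shifts during differentiation.

Test those three plus HPRT1 and PPIA on early, middle and late samples, including undifferentiated controls. Rank them with geNorm or NormFinder, looking for no trend with time and ideally under about half a cycle of drift.

If they all come up late together, suspect the RNA, because mineralised cultures extract poorly. Check its integrity, requantify with a fluorescent dye, and run a cDNA dilution series. If tenfold dilution adds clearly fewer than 3.3 cycles, you have inhibitors and should clean up the RNA.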